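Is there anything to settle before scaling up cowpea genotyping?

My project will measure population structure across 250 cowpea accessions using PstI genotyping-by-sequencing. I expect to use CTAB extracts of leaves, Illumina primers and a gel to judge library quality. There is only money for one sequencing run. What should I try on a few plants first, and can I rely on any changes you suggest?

Look for a dominant band near 90 bp before size selection. In one common bean PstI protocol, mitochondrial DNA gives such a product, and treating it as dimer leaves the template untouched. If cowpea shows no dominant short band, carry on unchanged.

Otherwise, make libraries from total DNA, nuclear-enriched DNA and water. For enrichment, mix ground leaf with 800 μl of 100 mM Tris-HCl (pH 8), 50 mM NaCl, 0.5% Triton X-100 and 1% β-mercaptoethanol, spin at 200 g for 10 minutes, and extract the pellet. Amplify these and an equal amount of undigested, unligated total DNA with your original program.

Suspect organelle DNA if water lacks the band and enrichment weakens it while sparing the smear. A matching band from unligated DNA then indicates direct priming. Other outcomes call for investigating dimers, contamination or failed enrichment.

Is the fix guaranteed? No, it works in bean, and its transfer to cowpea is unsettled. If your check implicates organelles, use enrichment, anneal and extend at 72°C with long enough primers, recheck the gel and select 200 to 500 bp.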